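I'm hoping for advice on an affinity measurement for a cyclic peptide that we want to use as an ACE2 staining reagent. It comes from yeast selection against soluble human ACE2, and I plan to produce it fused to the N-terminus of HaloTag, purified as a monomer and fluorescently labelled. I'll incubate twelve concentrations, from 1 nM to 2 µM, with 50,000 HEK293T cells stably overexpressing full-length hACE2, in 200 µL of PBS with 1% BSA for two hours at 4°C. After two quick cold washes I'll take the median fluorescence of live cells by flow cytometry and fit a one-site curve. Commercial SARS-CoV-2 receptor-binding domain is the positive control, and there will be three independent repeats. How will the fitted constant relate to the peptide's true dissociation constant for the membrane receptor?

Ligand depletion is the first quantity to check. Assuming roughly 10⁵ to 10⁶ receptors per cell, 50,000 cells in 200 µL provide 0.04 to 0.4 nM sites. This matters only if the dissociation constant is around 1 nM or lower, where the titration would need extending anyway.

Timing is similarly forgiving. With a rough cold association rate of 10⁴ to 10⁵ M⁻¹ s⁻¹, a 20 nM binder has a half-time of about three to thirty minutes at its midpoint, so two hours suffices. Cold suppresses internalization, and dissociation during consistent washes removes a similar fraction at every concentration, reducing brightness without shifting the midpoint.

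HaloTag or its dye could stick to cells, but specific ACE2 binding is unlikely. Weak sticking would mainly add a linear background near 2 µM, readily checked with labelled HaloTag alone or parental cells. Although membrane ACE2 is dimeric, a monomeric fusion cannot bridge its sites and gains no avidity.

The fitted constant should therefore approximate the true monovalent dissociation constant, probably within about twofold, provided that the midpoint lies between several nanomolar and a few hundred nanomolar. It describes the labelled fusion at 4°C, which is the relevant value for staining.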